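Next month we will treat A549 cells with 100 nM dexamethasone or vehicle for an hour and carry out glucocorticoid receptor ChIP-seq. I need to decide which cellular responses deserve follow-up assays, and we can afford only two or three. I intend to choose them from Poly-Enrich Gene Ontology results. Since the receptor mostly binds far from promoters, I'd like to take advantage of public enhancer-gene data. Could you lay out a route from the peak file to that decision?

Above all, send every distal peak that lacks a supported link to the gene with the nearest start site. Keeping only linked peaks feels more rigorous, but it costs sensitivity, and you could overlook a response worth assaying. Without this fallback, enhancer maps do not significantly beat ordinary nearest-gene assignment. With it, most do.

Here is the order of work.

1. Define a reproducible set of receptor peaks in treated cells, using the vehicle samples to identify hormone-induced binding.
2. Assemble DNase and FANTOM5 enhancers from many cell types, and connect them to genes with ChIA-PET, FANTOM5 and DNase-correlation links together. This is among the strongest combinations, and a pooled map should serve about as well as one specific to A549.
3. Resist enlarging the enhancers. When the fallback is present, padding them to 1 kb makes things worse far more often than better.
4. For peaks more than 5 kb from a start site, take the linked genes where there are any, and the nearest gene otherwise. Record which route each peak took.
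5. Add promoter peaks, assigned to their nearest genes. You are asking about the whole response, and distal peaks alone won't beat nearest-gene assignment of all peaks.
6. Run Poly-Enrich, correct for multiple testing, and group overlapping terms into broader responses.

With promoters included in both approaches, expect a modest edge over nearest-gene assignment in recovering known functions. It is roughly 0.05 in F1, a combined measure of precision and recall, though the margin may differ for your receptor and cells.

The fallback probably rescues real regulation that the catalogs have missed, but simply having more peaks could produce the gain too. Don't assume that a gene reached this way is a true receptor target. Choose your two or three responses from the full analysis, and check that any gene you use as a readout responds to dexamethasone.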